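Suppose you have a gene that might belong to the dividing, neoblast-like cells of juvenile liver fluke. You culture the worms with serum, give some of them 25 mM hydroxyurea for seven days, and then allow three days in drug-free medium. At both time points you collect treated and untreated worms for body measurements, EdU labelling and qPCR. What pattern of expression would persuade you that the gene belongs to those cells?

Most people would look for a fall followed by a rebound, but that can reject a true neoblast gene. Three days after this treatment, expect growing worms whose EdU-positive nuclei are still scarce, so a neoblast transcript should still be low. Divide each readout by its age-matched control, and favour genes that fall and stay down with EdU and markers such as nanos. The evidence is thin and the transcript behaviour is inferred, so check your own labelling. Demand a rebound only at a dose where you have shown that proliferation returns.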